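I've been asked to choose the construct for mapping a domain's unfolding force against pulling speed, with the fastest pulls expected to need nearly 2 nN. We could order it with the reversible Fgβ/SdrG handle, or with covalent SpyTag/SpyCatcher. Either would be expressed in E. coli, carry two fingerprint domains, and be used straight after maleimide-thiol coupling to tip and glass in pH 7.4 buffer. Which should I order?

My instinct says covalent, but these options differ in more than bond strength. One lets the same attachments work through many rounds, and the other sacrifices them in round one. If attachments get better with exercise, the nominally stronger option could deliver less.

Do mine? A new maleimide-thiol adduct has a closed succinimide ring, and pulling on it favours hydrolysis to a stronger, open structure. Fgβ/SdrG would keep returning the tip anchors for more pulls, which is probably how it gets to around 2 nN. SpyCatcher would take each anchor to destruction with almost no time to convert. I'd risk losing the upper part of the unfolding distribution, and the surviving events would make the domain look weaker than it is.

I'll order Fgβ/SdrG. With untreated maleimide anchors, my default has to be that covalent pickup lowers the maximum detachment force, even though the mechanism is inferred and I can't put a number on the loss.

Before the full series, I'll run the fastest speed, keep single tethers showing both fingerprints, and check that detachment forces extend beyond the unfolding peaks. If we ever have to go covalent, I'll try pre-stretching below rupture or hydrolyzing both ends in mildly alkaline buffer. I'd trust either only after comparing it with untreated anchors on the same construct at matched loading rates.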